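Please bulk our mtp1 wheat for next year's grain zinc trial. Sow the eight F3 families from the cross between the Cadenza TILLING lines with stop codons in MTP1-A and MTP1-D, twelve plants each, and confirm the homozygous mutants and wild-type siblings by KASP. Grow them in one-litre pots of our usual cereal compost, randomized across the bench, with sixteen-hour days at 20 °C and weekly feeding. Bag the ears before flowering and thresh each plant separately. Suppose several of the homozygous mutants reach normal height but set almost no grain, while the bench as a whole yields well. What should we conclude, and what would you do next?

It would be tempting to say that losing MTP1 impairs grain set, since disturbed zinc storage could plausibly affect pollen or developing grain. But only several of the mutants are affected, and a good yield across the bench does not tell me whether their own wild-type siblings are fertile.

Heat inside the bags, a dry corner or poor feeding seems unlikely to single out mutants when everything is bagged, randomized and grown alike. Normal height argues against general zinc toxicity, although it says little about the anthers. A KASP miscall might misplace a plant, but would not explain its sterility.

The weaker point is that I am treating the siblings as differing only at MTP1. Each TILLING parent carries thousands of EMS mutations, and with no backcrossing mentioned, these will still be segregating in the F3. A recessive sterility allele could give exactly these tall, empty plants, and if it lies near either stop codon it could follow the mutant genotype. Sterility clustered in particular families, including wild types, would point to the background. Sterility confined to double mutants across families would leave both MTP1 and linkage open. I lean towards background damage, though twelve plants per family may not settle it. It matters for the trial either way, because poorly filled ears can concentrate zinc in the remaining grain and mimic the result we hope for.

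For now I would conclude nothing about MTP1 and fertility. I would finish the bulk as planned and, since each plant is threshed separately, compare grains per spikelet by genotype within each family. If sterility crosses genotypes or is restricted to a few families, I will take mutants and wild-type siblings from the fully fertile families into the trial. If it follows the double mutation throughout, I will backcross to Cadenza and reselect before trusting any grain zinc difference.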